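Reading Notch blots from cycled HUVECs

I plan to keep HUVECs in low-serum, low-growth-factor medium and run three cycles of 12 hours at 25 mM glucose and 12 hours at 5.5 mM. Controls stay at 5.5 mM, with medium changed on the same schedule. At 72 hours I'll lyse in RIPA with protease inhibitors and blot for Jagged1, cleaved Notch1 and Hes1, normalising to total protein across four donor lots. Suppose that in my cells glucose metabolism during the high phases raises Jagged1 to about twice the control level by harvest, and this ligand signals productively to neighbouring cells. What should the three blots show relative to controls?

Let's start with what each band measures. Jagged1 reports the amount of ligand. Cleaved Notch1, detected with an antibody to the new end exposed by gamma-secretase, reports recent receptor activation. Hes1 sits one transcriptional step downstream. If the extra ligand were not signalling, we would see more Jagged1 with the other two flat, but here we are supposing that it does signal.

Could timing hide that? We harvest after 12 hours at normal glucose, and both cleaved Notch1 and Hes1 turn over within hours or less, so anything made only during the last high phase would be gone. However, Jagged1 is still doubled at harvest, so it keeps replenishing them. Hes1 also represses its own transcription, which may blunt its rise without abolishing it.

Could something else give the same signal? The extra 19.5 mM glucose adds about 20 mOsm/kg, roughly 7%, which the controls never experience. That mild swing would have to cause a sizeable Notch response lasting 12 hours after its removal. This is unlikely, and we have already stipulated that metabolism drives the Jagged1 rise. A matched mannitol cycle would help demonstrate that attribution, but it doesn't alter our prediction.

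We should also consider harvest itself, since detaching cells with EDTA can trigger Notch cleavage and raise the background in both groups. Lysing directly on the plate in cold RIPA avoids that, so it needn't trouble this plan.

We should therefore see Jagged1 at about twice control, with cleaved Notch1 and Hes1 both increased after normalising to total protein. The cleaved Notch1 band should run near 110 kDa and Hes1 near 30 kDa. Neither has to double, because receptor supply and feedback limit the response, and Hes1 will probably be the most variable across the four donor lots.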